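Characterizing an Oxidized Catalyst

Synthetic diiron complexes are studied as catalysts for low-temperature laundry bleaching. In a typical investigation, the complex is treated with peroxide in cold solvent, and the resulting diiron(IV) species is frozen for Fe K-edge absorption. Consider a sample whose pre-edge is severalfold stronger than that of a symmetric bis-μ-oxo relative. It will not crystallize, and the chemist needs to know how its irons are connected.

Most chemists first take the ratio of the two areas and credit the excess to a terminal oxo on an open core. However, any short, covalent, unevenly arranged Fe–O bonds promote the 3d–4p mixing responsible for intensity. Skewing the bridges of a closed core can multiply its calculated area by about four, enough to rival an open core. Matching the reference's spin state and coordination number does not remove this ambiguity.

Instead, model symmetric closed, distorted closed, and open candidates, varying protonation and hydrogen bonding. Compare their Fe–Fe distances with EXAFS, expecting about 2.8–3.0 Å when closed and 3.2 Å or longer when open. Next, simulate each Mössbauer spectrum from both calculated isomer shifts and the measured quadrupole splitting. A single narrow doublet disfavors the distorted closed core, although two doublets can arise from either topology. Accept only a candidate that fits both measurements and the pre-edge, since a matching calculated area is insufficient.

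These magnitudes derive from sparse enzyme calculations and must be recomputed for a synthetic ligand set.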